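Magnetic resonance spectroscopy is meant to measure metabolites in living tissue. In brain, one peak is conventionally assigned to myo-inositol, and its rise is read as a glial reaction. In mouse lumbar spinal cord, that peak probably comes mostly from glycine, which resonates almost on top of it. Myo-inositol's other resonances help to separate the contributions.

Any position on a measuring scale can have several occupants, and naming it after one exaggerates that one's amount.

**Exercise**

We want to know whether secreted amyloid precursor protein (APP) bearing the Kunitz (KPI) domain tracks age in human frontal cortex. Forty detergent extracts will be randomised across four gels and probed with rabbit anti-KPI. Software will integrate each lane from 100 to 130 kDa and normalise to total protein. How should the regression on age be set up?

**Solution**

Settle the outcome variable first. The integration window corresponds to the spectral peak, secreted APP to myo-inositol, and other KPI-bearing proteins to glycine. Values will run high, and an age trend in those other proteins could create or conceal a slope.

Specifically, anti-KPI can reveal an extra band near 100 kDa that neither sAPPα nor sAPPβ cleavage-specific antibodies detect. It may be immature APP or its relative APLP2, and its share is unknown. Co-probe with mouse anti-sAPPα, and fit a fixed-size box to the KPI band that coincides with the upper sAPPα band. Decide how to treat unresolved lanes before revealing ages.

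Regress that value on age, with gel as a covariate, and label it APP-KPI immunoreactivity, because full-length APP can run there too. For secreted APP, regress the upper bands given by the cleavage-specific antibodies instead.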